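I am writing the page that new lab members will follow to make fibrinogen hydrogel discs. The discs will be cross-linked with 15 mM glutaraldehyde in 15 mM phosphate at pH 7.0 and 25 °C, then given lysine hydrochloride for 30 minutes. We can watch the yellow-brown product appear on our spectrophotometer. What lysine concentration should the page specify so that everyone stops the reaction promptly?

Start from what a reading contains. Absorbance at 437 nm reflects both the color eventually reachable and the progress made toward it. In protein-free solution under your conditions, 100–200 mM doses reach nearly the same color after a day, so that endpoint cannot rank their speeds. Assume it represents full conversion and divide it out:

Progress = baseline-corrected absorbance at time t / shared 24-hour absorbance.

Next, consider what a dose contains. Every addition of lysine hydrochloride supplies salt, which slows color formation. Progress is therefore fastest near 50 mM, and slower at 200 mM than at 20 mM, so simply specifying a large excess falls short.

Why does salt do this? The molecular mechanism is unresolved, but the choice rests on the speed of color formation and needs no mechanism.

Finally, progress at 50 mM reaches about three quarters in 30 minutes, leaving roughly a quarter of the glutaraldehyde as judged by solution color. Write 50 mM, from a pH 7.0 stock, into the page, suggest trying a wash afterward, and count that half hour as cross-linking time.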